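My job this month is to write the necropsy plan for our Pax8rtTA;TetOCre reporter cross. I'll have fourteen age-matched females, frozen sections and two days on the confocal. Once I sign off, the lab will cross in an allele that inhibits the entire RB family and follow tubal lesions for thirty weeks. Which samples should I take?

Signing off means declaring that a switch does nothing until asked. Disabling something often just weakens it, though. Removing the last residue of the proteasome's Rpt2 docking tail leaves the complex apparently stable, possibly because the rest still grips, and the tail's role shows only when all three residues go.

Our mice will still contain Cre's gene when doxycycline is absent, and even occasional expression leaves a heritable change. This line is known to recombine unprompted in thymic epithelium while the oviduct looks tight. With the RB family inhibited, that epithelium overgrows and kills within about two months. Sampling only Pax8 organs, I'd approve a study that couldn't finish.

My list must also follow where the mutation does harm. I'll give seven mice 2 mg/mL doxycycline for two weeks, leave seven untreated, and take oviduct, ovary and thymus from all. I'll score labeled thymic epithelium using a keratin co-stain. Normal thymus size in reporters won't reassure me, so any labeling means piloting the real genotype, with and without doxycycline, before I sign.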